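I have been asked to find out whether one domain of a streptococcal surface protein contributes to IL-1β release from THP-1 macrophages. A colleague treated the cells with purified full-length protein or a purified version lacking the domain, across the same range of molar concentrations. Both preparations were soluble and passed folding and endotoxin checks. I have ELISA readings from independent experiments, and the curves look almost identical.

Could the cells have received unequal doses? With whole bacteria, they could. Macrophages may ingest more of a deletion mutant, especially after opsonization, and the extra load can hide weaker induction per bacterium. I would then measure uptake and IL-1β with and without opsonization, and test the link using a verified uptake block or matched loads.

These wells received purified proteins, however, so there is no bacterial load to differ. I will compare the concentration curves as usual. If they agree, I will report no detectable contribution from the domain over this range.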